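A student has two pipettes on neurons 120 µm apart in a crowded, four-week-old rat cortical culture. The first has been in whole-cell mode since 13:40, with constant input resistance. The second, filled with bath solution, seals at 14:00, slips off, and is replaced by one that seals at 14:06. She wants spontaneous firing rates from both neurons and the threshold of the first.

**When should she begin?**

She should begin at 14:16, or 14:11 at the earliest, counting from the latest seal. As a precaution, cell-attached logging waits too.

**Why wait when everything looks stable?**

Approach and sealing mechanically evoke a spreading calcium rise, despite the bath solution. Responding neighbors fire more readily for minutes without any change in input resistance.

**How can she confirm the delay?**

Recovery times are approximate, so in pilot pairs she should check that responders regain their pre-approach thresholds and that minute-by-minute spike rates settle.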